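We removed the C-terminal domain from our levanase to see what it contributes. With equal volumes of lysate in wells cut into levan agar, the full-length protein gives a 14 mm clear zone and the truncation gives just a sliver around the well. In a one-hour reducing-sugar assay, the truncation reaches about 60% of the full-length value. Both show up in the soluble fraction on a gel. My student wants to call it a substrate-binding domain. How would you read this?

A binding role is plausible, but so far you've shown only that the domain isn't essential for catalysis and that removing it affects clearing more than sugar release. I'd consider three explanations.

- There may be less active enzyme. Equal lysate volumes aren't equal doses, and a soluble truncation could survive an hour but fail during a long plate incubation. Match molar amounts by densitometry or Western blot, then preincubate both under plate conditions and measure the remaining activity.
- It may bind long chains poorly, as your student suspects. Compare rates across roughly 0.1 to 2% levan. A gap that closes at high concentration supports this.
- Its cutting pattern may have changed. Trimming chain ends releases plenty of reducing sugar with little clearing. Compare products by TLC at matched conversion.

Also look for a cloudy ring beyond the sliver. Partial endo-cleavage can make high-molecular-weight levan agar more turbid, and clearing probably needs fuller digestion, so the sliver may understate activity. Your enzyme may differ, so check melted plugs from outside both clear zones for oligosaccharides by TLC, with distant agar as a control.

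I'd start with the stability test and a plate carrying serial dilutions of full-length lysate, since halo size isn't linear with activity. Record clear and turbid zones separately. Use initial rates with an empty-vector blank to match activities, because the one-hour value may be near a plateau and flatter the truncation. If the full-length enzyme still clears much better at matched activity and both are stable, the domain probably helps it attack polymer or its longer fragments.

To justify the name, express the domain alone and show that it binds, for example by retardation in a native gel containing about 0.1% levan, with BSA and a levan-free gel as controls.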